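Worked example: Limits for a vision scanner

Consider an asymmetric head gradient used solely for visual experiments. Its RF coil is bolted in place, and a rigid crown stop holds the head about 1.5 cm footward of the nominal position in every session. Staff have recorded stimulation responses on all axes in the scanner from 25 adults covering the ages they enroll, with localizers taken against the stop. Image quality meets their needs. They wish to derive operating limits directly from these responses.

A threshold is useful when it describes the conditions under which people will be scanned. In asymmetric head coils, the left-right axis can stimulate the face, and its threshold rises sharply with footward displacement. Trouble arises when calibration heads lie farther out than later participants' heads, as can happen on a bench without imaging. Calibrating on an older group has a similar effect.

In this facility, the crown stop makes the calibrated position the deepest one available. The images document it, and the volunteers represent the enrolled ages. Any increase in threshold from the offset is therefore present in routine scanning too, and subtracting it would waste performance.

The standard analysis applies. For each axis, fit the sensation outcomes to logit(P) = β0 + β1τ + β2G, where τ is zero-to-peak rise time and G is amplitude. Include volunteers who reached maximum output without sensation. The group median is G50 = −(β0 + β1τ)/β2. Because half the group feels that amplitude, place the operating curve below it by the facility's normal margin.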